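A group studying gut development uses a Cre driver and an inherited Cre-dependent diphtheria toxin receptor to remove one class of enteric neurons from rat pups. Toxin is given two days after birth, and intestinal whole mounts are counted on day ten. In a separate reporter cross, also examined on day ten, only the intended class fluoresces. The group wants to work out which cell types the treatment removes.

Map the reporter on day two, counting faint cells as candidates, and stain for death daily.

To see why, let F(t) be fluorescence and R(t) receptor abundance. The existing map tests whether F(10) exceeds the detection limit. Killing depends on whether R(2) exceeds a low threshold. Permanent recombination fixes the DNA but holds neither quantity constant, so failing the first test implies nothing certain about the second.

Likewise, visible corpses equal cumulative deaths minus cumulative clearance, so a delayed wave can vanish before day ten. Its timing in gut must be measured.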